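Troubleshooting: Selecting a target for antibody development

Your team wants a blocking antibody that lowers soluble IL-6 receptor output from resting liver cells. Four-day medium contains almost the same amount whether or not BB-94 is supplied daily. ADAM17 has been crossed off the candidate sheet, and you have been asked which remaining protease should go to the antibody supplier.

Reinstate ADAM17 and test it by stable knockdown before commissioning anything. Even freshly supplied BB-94 can leave ADAM17-dependent basal release mostly intact over days, so you may have discarded the right target. This warning comes from another receptor and cell type and needs checking in yours.

Use two separate shRNAs, confirm depletion throughout collection, and measure released receptor per cell against a non-targeting control. Seek supporting inhibition by TIMP-3 but neither TIMP-1 nor TIMP-2. Keep the target if both shRNAs reduce output. Move on only if strong depletion confidently excludes a worthwhile reduction.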